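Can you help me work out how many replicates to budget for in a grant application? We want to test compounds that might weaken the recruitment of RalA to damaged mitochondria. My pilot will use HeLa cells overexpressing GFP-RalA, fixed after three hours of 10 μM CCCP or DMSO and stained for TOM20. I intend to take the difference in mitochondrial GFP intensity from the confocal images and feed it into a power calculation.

Your choice of CCCP matters here, because it makes RalA form puncta mainly beside mitochondria in these cells. Intensity inside a TOM20 mask gives those puncta no credit, so your calculation would rest on a number that leaves out the response. Extra replicates will not repair that.

Settle the readout first. Inspect the pilot images from each treatment and draw line profiles through both channels. Coincident peaks call for overlap, but expect offset peaks with CCCP, which call for proximity.

To measure it, median-filter, top-hat-filter and threshold each channel, then average the two binary masks. Slide a window over the result, starting at 64 × 64 pixels. In each window, multiply the mean nonzero pixel value by the smaller of the ratios GFP/TOM20 and TOM20/GFP. Average the nonzero scores per image.

Score randomly chosen CCCP and DMSO fields this way in independent pilot experiments. Name the grant's endpoint "relocalization near mitochondria", and calculate the replicate number from the smallest loss of that response you care about and its variation between experiments.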